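A cluster of peaks in the middle of a protein's magnetic resonance spectrum suggests an unfolded chain. Yet a folded protein gives that picture when it aggregates, because only its floppy parts remain visible. Dilution with mild detergent can recover the rest.

Soap-like compounds can be tested for binding to bacterial lipids by the glow of a dye they displace. At high doses the glow fades, probably because mixed clusters capture the dye, and good binders look poor.

Each time, a weak signal from crowded material gets blamed on the material's quality.

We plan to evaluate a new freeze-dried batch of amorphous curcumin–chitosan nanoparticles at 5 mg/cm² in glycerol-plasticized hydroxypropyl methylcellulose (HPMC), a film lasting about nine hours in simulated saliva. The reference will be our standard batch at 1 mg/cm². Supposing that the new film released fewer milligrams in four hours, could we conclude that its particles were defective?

We could not, because the test sample is also the more concentrated, and clustering alone can depress a response. The particles stand where the protein and the binder stood, and a sound batch could be discarded. Here, however, the shortfall would be real, probably because drug precipitates within the swollen film.

Even good particles can release less absolute mass at high loading in slowly disintegrating HPMC. Lowering the load provides a diagnosis, but keeping the dose calls for another matrix.

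1. Compare both batches at both 1 and 5 mg/cm², in medium able to dissolve the full dose.
2. Plot released mass per area. If both batches fall at high loading, suspect the film.
3. Skip plasticizer changes and small additions of alginate or polyvinyl alcohol, which do not restore high-load release.
4. Recast at 5 mg/cm² in faster-disintegrating hydroxypropyl starch, where sound particles should release most of their drug within four hours.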